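What we call inactive is often just less active. Take an enzyme that holds an iron-sulfur cluster with three cysteines. Replace one, rebuild the cluster chemically, and you may recover substantial activity, probably because the generous conditions make up for the weaker grip.

Or take a growth-inhibiting enzyme with its catalytic site mutated. Yeast tolerate a little of it, but can stop growing when they make a lot, probably because many feeble molecules add up. Both proteins have been handicapped, and both still have an effect.

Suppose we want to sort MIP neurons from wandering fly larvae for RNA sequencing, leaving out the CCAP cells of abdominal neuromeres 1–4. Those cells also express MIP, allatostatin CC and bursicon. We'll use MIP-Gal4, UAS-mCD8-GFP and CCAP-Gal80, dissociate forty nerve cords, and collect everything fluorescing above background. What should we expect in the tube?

Notice that we are asking a handicap to give an all-or-none result, when even a weak remainder can cross a low threshold. Inhibited Gal4 corresponds to our mutant enzymes, and the permissive sorting gate supplies the generous conditions. So suspect some unwanted CCAP cells, whose transcripts we would wrongly assign to other MIP neurons. We can't predict how many.

We do know from staining that CCAP-Gal80 leaves MIP-Gal4 partly active in those cells, and that Burs-Gal80 or Pburs-Gal80 suppresses it. The co-expressed genes provide the better tools. Use one of those lines, and stain intact cords first to confirm that the cells in all four neuromeres have CCAP but lack GFP, while the wanted cells stay green. Even then, check neuromeres 8–9, whose bursicon-negative cells make CCAP and MIP by pupal ecdysis and could contribute CCAP transcripts if they already express both in wandering larvae.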